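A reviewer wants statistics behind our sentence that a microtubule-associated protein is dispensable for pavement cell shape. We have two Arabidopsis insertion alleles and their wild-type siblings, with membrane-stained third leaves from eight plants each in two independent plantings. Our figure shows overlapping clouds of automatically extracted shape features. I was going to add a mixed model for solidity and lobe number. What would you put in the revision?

I would validate the cell sample before fitting that model. Segmentation programs may lose big cells with elaborate lobes, so alleles that increase lobing can yield ordinary-looking tables. No model of those tables restores the absent cells. How much this happens with your software is unknown, and the supporting evidence is sparse.

Add a supplementary overlay figure with counts of unrecognized and fragmented cells for each genotype. Then ask a colleague unaware of the genotypes to trace, in ImageJ, all complete, well-focused cells crossed by each image's diagonal. Budget most of your effort here, for around 100 cells per genotype per planting.

Report their area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Within this set, show whether the cells the program overlooked differ from those it recognized. Fit your model to both datasets, with plants as the replicates, and give the tracings priority if losses track shape or the effects differ.

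State that lobe numbers cover recognized cells only. Keep "dispensable" only if the traced confidence intervals rule out biologically relevant differences.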